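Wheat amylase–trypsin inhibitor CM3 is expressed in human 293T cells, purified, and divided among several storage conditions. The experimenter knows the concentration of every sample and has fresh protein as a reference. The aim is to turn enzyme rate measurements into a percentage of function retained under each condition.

Ordinarily one would measure amylase or trypsin inhibition, but recombinant CM3 can lack both. Inhibition is I = 1 − (rate with CM3 / rate with buffer), so an unaffected enzyme makes I(stored) / I(fresh) a meaningless 0/0. Use α-glucosidase, the best-supported target for this material, and confirm a dose response with fresh protein because the evidence is sparse. If a fraction f survives storage, equal inhibition requires 1/f times as much protein. Percent activity retained is therefore 100 × IC50(fresh) / IC50(stored).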